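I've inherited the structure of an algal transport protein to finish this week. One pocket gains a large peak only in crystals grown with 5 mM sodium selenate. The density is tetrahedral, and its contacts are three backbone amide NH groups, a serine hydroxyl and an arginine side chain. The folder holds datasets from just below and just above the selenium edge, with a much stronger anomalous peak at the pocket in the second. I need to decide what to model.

This site appears with one salt and has been tested at only one edge, so I should ask whether something else could be hiding in it. That happens when a weakly binding metal such as manganese is offered to histidines and carboxylates. Stray zinc generally binds those groups better and can occupy much of the site while the added metal still gives a convincing jump. For such a pocket, I would want an emission spectrum and data across the edges of zinc and any other candidate.

My contacts, though, are amide NH groups, a hydroxyl and an arginine. They donate hydrogen bonds to an anion, and they offer no metal-binding site for zinc to compete for. The tetrahedral shape fits selenate, and the jump puts selenium at that position. Data at the zinc edge would not help me decide anything.

I'll build selenate, refine its occupancy and B-factors, and inspect the hydrogen bonds and difference map. Then I'll write it up with the existing anomalous maps as the evidence.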